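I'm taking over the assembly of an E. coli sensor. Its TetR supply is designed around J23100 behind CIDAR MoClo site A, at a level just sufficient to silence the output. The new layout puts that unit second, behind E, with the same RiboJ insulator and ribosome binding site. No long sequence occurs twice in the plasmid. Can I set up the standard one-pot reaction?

Recombination is what people fear in multi-unit plasmids, but there are no long repeats here.

The weak point is a finely tuned promoter inheriting different bases at its front edge. These can alter how often transcription starts, probably because polymerase holds on to more DNA than the annotation shows. Insulation acting on the RNA comes too late to help.

So RiboJ won't protect my repressor supply. With TetR only just sufficient, a fall would make the output leak, and I might condemn a good sensor.

I can't run this layout yet, because swapping scar A for E, just four bases, reduces J23100 about 12.5-fold. I'll keep TetR behind A if I can. Otherwise I'll use a fluorescent stand-in behind E, add 36 random bases before the promoter, and screen two 96-well plates for the A level. Spacers designed for neutrality vary too much to substitute for this. A retested, sequenced match will go into the sensor, where I'll verify both off and on states.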